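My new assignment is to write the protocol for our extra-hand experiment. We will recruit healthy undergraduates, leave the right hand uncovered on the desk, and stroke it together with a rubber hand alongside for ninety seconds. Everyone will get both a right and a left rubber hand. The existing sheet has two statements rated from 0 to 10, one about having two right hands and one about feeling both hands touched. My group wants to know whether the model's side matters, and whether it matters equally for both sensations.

The decision that matters most is how I score the sheet. I should expect the left model to reduce ownership and leave touch ratings high. If I combine the statements, I weaken the very difference I'm looking for and might miss it. Ownership will therefore be primary, with touch scored by itself.

I need another statement, because someone could reject "two right hands" simply on seeing a left one. I'll add "The rubber hand seemed to be mine". Ratings of that kind also fall with a left model. Both statements concern ownership, so I can average them.

Next comes the desk. I'll tape one position beside the right hand for both models. If the left model drifted over to where the hidden left hand feels located, it could be owned in its own right. Half the students will get it first.

For numbers, I'll take dz = 0.6 as a rough guide, which means about 25 people for 80% power on ownership. My main test will be a paired comparison of that score between models.

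I mustn't treat high touch ratings with the left model as a failed control, or as evidence of ownership. They might reflect neurons responding to both sides of the body, or just the sight of two brushed hands, and my analysis works either way.

The group's second question needs its own test, since one significant result and one nonsignificant result wouldn't answer it. For each student I'll calculate (right ownership − left ownership) − (right touch − left touch), then test the mean against zero. To call touch unchanged, I'd also need an equivalence test with bounds fixed beforehand.

I'll register the ownership comparison as the answer to whether side matters, and claim that it matters more for ownership only if that difference of differences is reliably positive.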